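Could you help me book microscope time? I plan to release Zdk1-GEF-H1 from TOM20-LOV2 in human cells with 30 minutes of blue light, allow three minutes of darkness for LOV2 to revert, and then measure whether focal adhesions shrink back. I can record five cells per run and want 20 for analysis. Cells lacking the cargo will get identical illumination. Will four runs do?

Light damage is the usual concern, but your cargo-free controls should reveal that.

What troubles me is counting every cell as reset because one early event has had time to finish. When more has to follow, that overstates the yield. Stem cells frozen in gels can likewise look alive the day after thawing and later stall or die, probably from injury that is slow to show.

Your early reassurance is LOV2 reversion, but the cargo must then reach an available anchor. Where it doesn't, persistent adhesions would look like memory while GEF-H1 was simply still free.

Your anchor recaptures this cargo poorly despite good release, probably because it clumps. Put moxBFP, with a coiled-coil linker on each side, between TOM20 and LOV2. Even that gives recovery in only about half of cells after long exposures, so book at least eight runs, for 40 cells, plus a pilot and controls. Allow 73 minutes per run beyond setup and baseline: 30 lit, 10 dimming stepwise and 33 dark. Analyse adhesions only where cargo returns to mitochondria, and state how many cells you dropped.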